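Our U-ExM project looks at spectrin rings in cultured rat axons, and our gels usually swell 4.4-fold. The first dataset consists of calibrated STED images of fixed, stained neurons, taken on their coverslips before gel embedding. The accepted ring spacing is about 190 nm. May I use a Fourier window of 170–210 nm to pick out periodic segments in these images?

Yes, use that window. Predicted periods become unreliable when a native spacing is multiplied by a gel factor, because structures can expand unequally. The *Trypanosoma brucei* corset, for instance, reaches about 300 nm, apparently sixfold, in a 4.7-fold gel, so expanded structures need a broad search first.

Your images were taken before embedding, so nothing in them has expanded and the native spacing applies directly. Extract intensity profiles along the axons, Fourier-transform them and score the peak at about 4.8–5.9 cycles/µm. Report period = 1/frequency without rescaling.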